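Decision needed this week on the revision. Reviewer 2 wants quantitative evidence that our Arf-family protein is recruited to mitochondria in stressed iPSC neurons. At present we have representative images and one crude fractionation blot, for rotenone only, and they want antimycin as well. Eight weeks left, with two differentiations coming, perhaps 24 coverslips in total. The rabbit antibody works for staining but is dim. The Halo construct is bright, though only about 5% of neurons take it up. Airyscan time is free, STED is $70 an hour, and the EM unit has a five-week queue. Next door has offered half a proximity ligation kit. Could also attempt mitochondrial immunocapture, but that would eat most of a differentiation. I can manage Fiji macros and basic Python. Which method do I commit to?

Commit to Airyscan imaging of the Halo construct, backed by endogenous staining. At 5% uptake you should have plenty of cells, and sparse labeling makes individual neurons easier to measure.

1. Use 12 coverslips per differentiation. For each of vehicle, rotenone and antimycin, allow two with your construct, one with Halo alone and one for the antibody. Keep your existing rotenone conditions, and pilot antimycin on any spare neurons, starting around 1 µM for the same duration.

2. Label with 100 to 200 nM JF549 ligand for 30 minutes, wash, treat and fix in warm 4% PFA for 15 minutes. Stain for TOM20 and MAP2. For the dim antibody, try overnight incubation and a bright far-red secondary.

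3. Collect stacks of 15 to 20 neurons per coverslip at fixed settings, blinded to treatment. Choose modest expressers, since excess cytosolic protein hides recruitment.

4. In Fiji, make the mitochondrial mask from TOM20 alone, within each cell and excluding the nucleus. Draw line profiles across mitochondria for each drug, since your protein might arrive on vesicles that sit just outside the mask. If the peaks coincide, subtract cell-free background, then divide mean signal inside the mask by that in the whole cytoplasm. Avoid dividing by a surrounding ring, where adjacent puncta can make recruitment look like loss. If the peaks are offset, measure puncta-to-mitochondria distances in all conditions, compare with puncta randomly repositioned within the same region, and report any shift closer as accumulation near mitochondria. Stress changes mitochondrial shape, so Halo alone tests whether that shifts the intensity ratio by itself.

5. Plot each differentiation's means over the individual cells, without treating cells as independent replicates. Two differentiations limit the statistics, so add a third if you can borrow neurons. Your existing raw images may also provide another rotenone replicate.

Analyze the first batch before treating the second, and reserve the last two weeks for writing. If Halo shows no change in enrichment or proximity even with rotenone, suspect the tag or overexpression (Arf tags normally belong at the C terminus), and spend the second batch on endogenous staining and fractionation with both drugs.

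A short STED session is worthwhile only if the reviewer asks where on the mitochondrion the protein sits, and immunocapture only if they insist on cleaner biochemistry. I'd skip EM because of the queue, and proximity ligation because its controls would consume too many coverslips.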